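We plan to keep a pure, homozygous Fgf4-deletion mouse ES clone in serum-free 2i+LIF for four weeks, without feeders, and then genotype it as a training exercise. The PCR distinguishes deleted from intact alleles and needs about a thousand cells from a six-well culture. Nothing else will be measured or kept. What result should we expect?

Wild-type feeder DNA is the familiar source of misleading bands, but you have no feeders.

A mutant kept for weeks in defined medium may fall behind its parent, which matters whenever yield or rate matters. Fgf4 nulls can slow severely in serum-free 2i+LIF, even under MEK inhibition, and nobody knows why. Working stocks are accordingly given 10% fetal bovine serum until at least a day before use.

Your culture may well slow too. However, slow division cannot restore deleted DNA, a pure clone contains no wild-type cells to overtake it, and even a sparse well supplies a thousand cells. Keep your medium, run the standard PCR, and expect only the deletion band.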